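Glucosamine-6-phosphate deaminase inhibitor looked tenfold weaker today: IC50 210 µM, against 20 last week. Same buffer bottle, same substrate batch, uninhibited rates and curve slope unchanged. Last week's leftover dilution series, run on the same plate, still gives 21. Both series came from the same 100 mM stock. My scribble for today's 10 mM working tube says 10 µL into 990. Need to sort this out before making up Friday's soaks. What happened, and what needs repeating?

Today's working tube was almost certainly 1 mM. Putting 10 µL of 100 mM stock into 990 µL is a hundredfold dilution, whereas 10 mM needs 100 µL into 900. Every concentration in today's series was therefore a tenth of its label, so 210 µM becomes 21 µM, matching the old series on the same plate.

Only the dilution and one confirming curve need repeating:

1. Discard or relabel today's working tube and its series, and check whether anything else was made from them.
2. Refit today's data with the corrected concentrations, recording the reason and keeping the original entry.
3. Make a fresh 10 mM tube, using 10 µL of stock plus 90 µL of diluent if you want to save compound. Thaw and mix the stock fully first.
4. Run a fresh series beside last week's. Both should give about 20 µM. In the unlikely event that the new one is still weak, check the stock for precipitate and remake it from solid.

Once they agree, go ahead with Friday's soaks at the concentrations you planned from the 20 µM result. Make them directly from the 100 mM stock where practical, since that dilutes the mother liquor least. For example, 1 µL into 49 µL gives 2 mM.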